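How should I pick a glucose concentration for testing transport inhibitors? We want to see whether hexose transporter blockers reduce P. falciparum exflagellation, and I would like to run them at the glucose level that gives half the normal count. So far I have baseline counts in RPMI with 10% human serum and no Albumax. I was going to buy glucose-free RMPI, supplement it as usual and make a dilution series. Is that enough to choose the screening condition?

Cut the serum to 0.1% before making that series. Serum carries roughly 5 mM glucose, so your nominal zero would contain 500 µM. The response levels off near 300 µM, leaving you a flat curve with no midpoint to choose.

Don't go all the way to serum-free, though. Counts then become unpredictable even with plenty of glucose, and a poor day could pass for inhibition. At 0.1%, expect a full response with glucose, none without, and only 5 µM contributed by serum.

I would proceed in this order.

1. Make buffered glucose-free RPMI containing 50 µL serum per 50 mL, and bring part of it to 11.1 mM glucose.
2. Give mature gametocytes three short washes at 37°C in the medium they will be tested in, serum included. Time them identically, because about 20 minutes without glucose drains much of their ATP.
3. Trigger them in matching medium with 100 µM xanthurenic acid at room temperature. Score centres at 20 minutes, ignoring cells that merely round up. Divide by the count from the same culture with glucose and 10% serum.
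4. Repeat over serum levels from 10% to zero, including 0.1%, on three or more independent cultures. Keep a level where glucose reliably restores the full count and its absence abolishes it.
5. Fix serum there, run glucose from 0 to 0.1 g/L and fit a four-parameter curve. Its midpoint, probably near 100 µM, is your screening concentration.
6. Confirm that background is far below the rise. It is approximately serum fraction × serum glucose + culture glucose × rⁿ, for n washes each leaving fraction r.
7. Add glucose back to a deprived sample at activation to check that washing has not damaged it.

The numbers come from a single strain, so trust your own calibration, and redo it whenever the serum pool changes.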